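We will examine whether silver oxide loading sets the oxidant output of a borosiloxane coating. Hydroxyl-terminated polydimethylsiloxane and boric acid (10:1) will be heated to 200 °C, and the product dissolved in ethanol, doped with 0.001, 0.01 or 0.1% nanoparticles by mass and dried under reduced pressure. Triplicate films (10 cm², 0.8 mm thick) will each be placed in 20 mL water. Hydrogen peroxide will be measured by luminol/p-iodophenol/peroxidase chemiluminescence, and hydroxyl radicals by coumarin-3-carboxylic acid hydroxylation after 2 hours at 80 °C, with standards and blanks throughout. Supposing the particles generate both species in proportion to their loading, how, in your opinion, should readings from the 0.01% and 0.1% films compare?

The films are cast from ethanol, which scavenges hydroxyl radicals, so any residue could compete with the coumarin probe. To distort this comparison, however, the solvent or polymer would have to behave differently at the two loadings. Both films are at least 99.9% the same material, with identical dimensions and drying, and reduced pressure should remove most of the ethanol. Any remaining scavenger would take about the same fraction of radicals from each, leaving their ratio intact. Siloxane itself is fairly inert under these conditions and is an unlikely source of appreciable oxidant.

Each film weighs roughly 0.8 g, so the two contain about 0.08 and 0.8 mg of silver oxide in the same volume of water. Given proportional generation, the 0.1% films should yield about ten times as much hydrogen peroxide and about ten times as much hydroxylated coumarin as the 0.01% films. That ratio applies to blank-subtracted values within the range of the standards. Raw readings will differ by less, because both include the background from the reagents and heated water.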